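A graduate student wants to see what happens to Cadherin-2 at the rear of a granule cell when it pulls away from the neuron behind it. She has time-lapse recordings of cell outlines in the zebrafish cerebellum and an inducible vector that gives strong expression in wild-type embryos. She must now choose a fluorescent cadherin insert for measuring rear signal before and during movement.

Every fluorescent molecule in such a movie is an extra cadherin, able to use whatever binding sites it retains. Brighter cells therefore carry more potential interference.

With everything retained, the surplus can stop migration. With adhesion removed, the tail can still bind catenins, probably depriving native cadherin of them. This is how a dominant negative is built, and an apparently persistent rear contact might simply belong to an arrested cell. It follows that the label should lose both activities and find its position by associating laterally with resident cadherin.

Join the signal peptide, prodomain and EC1 directly to EC5, omitting EC2–EC4. Continue through the transmembrane segment and adjacent charged residues, then substitute mCherry for the rest of the tail.

This reasoning has limited experimental support. Check that the brightest cells migrate like unlabeled neighbors, include a dominant-negative control, and confirm colocalization and co-immunoprecipitation with differently tagged intact cadherin. With a membrane counterstain identifying the surface, divide rear-third fluorescence by the cell total, treating pauses and elongation separately.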